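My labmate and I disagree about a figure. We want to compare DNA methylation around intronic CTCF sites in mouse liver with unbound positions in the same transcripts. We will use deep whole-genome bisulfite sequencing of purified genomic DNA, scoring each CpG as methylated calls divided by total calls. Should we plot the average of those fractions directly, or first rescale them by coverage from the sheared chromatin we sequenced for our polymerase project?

Your measurement is a fraction of the molecules read at each CpG, and those molecules come from purified genomic DNA. How well a locus is represented in a sheared chromatin sample never enters that calculation.

Rescaling would belong in your polymerase project. ChIP-seq counts depend on the supply of starting chromatin, and intronic CTCF sites downstream of exons are over-represented in mouse input. There, a comparison with unbound positions alone gives a bump that looks like pausing, so you need ChIP reads per input read. Applying the same division here would import that unevenness and could manufacture a methylation dip.

Use the standard bisulfite workflow. Check conversion efficiency, remove duplicates, and apply the same minimum coverage to both sets of positions. Calculate methylated calls over total calls for each CpG, average those fractions in bins around the sites and controls, and show the variation between animals. Plot those averages directly, and leave the chromatin library out of this figure.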